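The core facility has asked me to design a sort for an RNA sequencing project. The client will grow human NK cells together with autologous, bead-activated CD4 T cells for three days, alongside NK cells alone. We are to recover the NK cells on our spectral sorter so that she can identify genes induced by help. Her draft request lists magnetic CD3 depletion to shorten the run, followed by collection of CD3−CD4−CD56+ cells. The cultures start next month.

I will recommend labelling the NK cells before mixing, sorting on that label, and skipping the magnetic depletion. NK cells touching activated T cells can acquire CD3, sometimes a third or more of them, and can stain dimly for CD4. Her gate would discard these cells, and the magnet might too. Since help depends on contact, we would probably sequence the least helped cells and understate the response.

Here is what I need to arrange.

1. She labels NK cells with CFSE for every condition and includes T-only wells.
2. I stain for viability, CD56, CD16, NKp46, CD3 and CD4, break up conjugates with EDTA and pipetting, and gate live singlets tightly.
3. I select dye-positive cells, leaving room for division, and confirm NK markers. If a batch arrives unlabelled, I take CD56+ cells with NKp46 or CD16. CD56 alone admits some T cells, and insisting on CD16 loses some NK cells.
4. I view CD3 against CD4 last, collecting negative and dim events. I reject anything as bright as T cells from the same well, including likely conjugates bright for both lineages. NK-only and fluorescence-minus-one controls would put this boundary too low.
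5. I count every condition this way and record each donor's potential loss as 1 − (strict count/inclusive count).
6. I rerun some sorted cells, aiming initially for at least 95–98% of live cells carrying the label or NK markers, with under about 0.5% T cells or conjugates. Dim CD3 or CD4 alone is not contamination.

The evidence is narrow. CD4 transfer is inferred, and both the expression bias and the dye-free gate need checking here. If populations overlap, I will collect CD3-dim NK cells separately, confirm single cells by microscopy, and compare their CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little T cell RNA.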